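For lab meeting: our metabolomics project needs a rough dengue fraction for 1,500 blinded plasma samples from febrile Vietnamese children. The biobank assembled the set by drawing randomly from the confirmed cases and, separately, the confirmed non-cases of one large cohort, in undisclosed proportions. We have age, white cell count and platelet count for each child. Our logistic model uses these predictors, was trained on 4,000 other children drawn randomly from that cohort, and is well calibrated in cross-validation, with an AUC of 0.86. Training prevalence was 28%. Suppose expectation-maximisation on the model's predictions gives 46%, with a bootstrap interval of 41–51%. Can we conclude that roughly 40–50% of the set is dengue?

Expectation-maximisation recovers a new prevalence from a model's predictions provided that the model is calibrated in its training population and that the predictors have the same distribution within each class in both sets. Only the class proportions may change.

The main threat is usually to the second condition. Platelet and white cell counts vary with illness day, severity and the other causes of fever, so samples from another hospital or season could bias the estimate. Here, however, the biobank drew randomly within cases and within non-cases from the same cohort that supplied the random training sample. That changes the proportions while preserving the distributions within each class, apart from sampling noise. The rise from 28% to 46% is exactly the kind of shift the method handles.

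Miscalibration would also bias the estimate, but calibration held in cross-validation, and three predictors fitted to 4,000 children, about 1,120 of them cases, leave little room for overfitting. An AUC of 0.86 means that many individual children would be misclassified, but the method uses their probabilities without assigning labels, so overlap between the classes costs precision without creating appreciable bias.

The remaining question is whether the interval is too narrow. With known labels, the standard error of a proportion near 46% in 1,500 samples would be about 1.3 percentage points. Overlap at this AUC raises it to roughly two, giving a 95% margin of about four points. Uncertainty in the fitted model adds an independent error of around one point, which brings the margin to between four and five. The reported interval is consistent with this, and even if the bootstrap held the model fixed, the omission would be too small to matter for a rough fraction.

The sampling design supplies the assumption on which the method depends, and the risk of a materially wrong estimate is small. It is reasonable to conclude that roughly 40–50% of the set is dengue, with a best estimate of 46%.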